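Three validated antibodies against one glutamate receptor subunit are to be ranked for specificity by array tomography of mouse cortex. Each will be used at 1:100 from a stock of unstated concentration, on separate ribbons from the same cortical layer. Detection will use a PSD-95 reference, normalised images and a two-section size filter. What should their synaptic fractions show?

Regional differences in synapse number can be dismissed, since all ribbons sample one layer.

Unequal stocks amount to unequal dilutions, and a ratio overlooks anything that scales both its terms alike. That spoils a titration: over a hundredfold dilution, the fraction scarcely changes while detected synapse density falls two- to eightfold.

This job, however, is to rank antibodies against a single target, and insensitivity to concentration helps. Large gaps in fraction should reflect the antibodies themselves, while gaps of around ten points may mean little.

Density is the measure for choosing a dilution, and fraction the main one for choosing an antibody. Proceed as planned, dividing detected synapses by each antibody's puncta. Rank from highest to lowest, with density settling any ties.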